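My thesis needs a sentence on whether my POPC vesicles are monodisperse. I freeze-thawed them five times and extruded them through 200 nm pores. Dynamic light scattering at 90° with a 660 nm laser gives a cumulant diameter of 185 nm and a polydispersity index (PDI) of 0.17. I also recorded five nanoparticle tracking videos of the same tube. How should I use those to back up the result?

Keep the tracking distribution weighted by number. Fit it by iterative maximum likelihood, then use the fractions pᵢ at diameters dᵢ to calculate m = Σpᵢdᵢ and the relative variance RV = Σpᵢ(dᵢ − m)²/m². Compare these with 185 nm and 0.17. Roughly 150–185 nm and 0.12–0.22 would be consistent, indicating a sample above the customary 0.1 monodispersity cutoff.

Skip thin-shell conversion to intensity weighting. It does little for the means and typically puts RV about 40% below PDI, which could make your vesicles appear monodisperse. Report RV and PDI together, stating their weightings.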